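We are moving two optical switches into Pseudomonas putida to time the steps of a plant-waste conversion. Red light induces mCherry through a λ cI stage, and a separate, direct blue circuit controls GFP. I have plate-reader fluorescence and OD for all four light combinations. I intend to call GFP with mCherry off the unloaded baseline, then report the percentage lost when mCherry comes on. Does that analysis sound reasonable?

Your proposed baseline is the condition with the most cI. An inverter keeps its output off by making repressor, and that state can depress another circuit even without a designed cI target. GFP could therefore rise when mCherry comes on, despite the extra protein.

Label each condition by expected cI first: high without red, low with it. Choose a blue setting that allows GFP expression, subtract background and normalize to OD. Divide the red-lit value by the value without red. A result above one points toward suppression associated with cI, and one below it points toward mCherry burden. A result near one may conceal both.

Next, run the same illumination on a strain whose red sensor drives mCherry directly. If GFP stops following red light, the inverter is implicated. That strain has a reversed response and may make several times less mCherry, so its load is not equivalent.

The supporting evidence is limited to one E. coli strain. Let these measurements establish the direction and size in P. putida before you report a cost.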